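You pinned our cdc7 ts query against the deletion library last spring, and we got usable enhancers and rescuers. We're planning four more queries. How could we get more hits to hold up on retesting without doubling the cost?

I'd move effort from the genome-wide pass into choosing conditions and confirming a shortlist, since a small array is cheap to replicate.

1. Pilot each query on one library plate at three or four temperatures. Choose one giving moderate impairment for enhancers, and one just above the growth limit for rescuers.
2. Start from a freshly verified query colony, and keep mating and selection steps permissive to limit enrichment of spontaneous suppressors.
3. Run a wild-type query with the same marker at the same temperatures. Sharing this control across all four screens saves plates and removes deletions that are simply heat sensitive.
4. Correct for plate and edge effects, and set aside genes linked to the query or selection markers. Flag hits common to unrelated queries, using your cdc7 data too.
5. Rearray the best 100 to 200 candidates in randomised positions and cross them again to two independent query isolates. Fresh crosses test much more than extra pinnings of the same cells.
6. Confirm the hits you will pursue by tetrads and spot assays, checking deletion identity by PCR.
7. For your top rescuers, blot the query protein at restrictive temperature beside the single mutant and wild type, if it is unstable and you can detect it. Restored protein may explain the growth without any pathway link. Check that adding back the deleted gene reverses the rescue, since two isolates can both acquire suppressors, especially with a mutagenic query.

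Before starting, look at why the cdc7 failures dropped out. Weak scores call for a stricter cutoff, whereas strong rescuers that vanished suggest secondary mutations. If money is still tight, reduce first-pass replication and protect the independent recross.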